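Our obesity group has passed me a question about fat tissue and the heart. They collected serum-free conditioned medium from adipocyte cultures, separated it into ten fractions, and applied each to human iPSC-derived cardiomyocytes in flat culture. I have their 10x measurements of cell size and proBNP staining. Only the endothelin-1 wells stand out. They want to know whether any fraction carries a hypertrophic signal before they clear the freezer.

Those tubes should stay put. The samples are secreted mixtures, but the responding cells are ones in which imaging can overlook a two- to fivefold transcript increase. A fraction with modest activity could look exactly like these.

I'll expose cardiomyocytes aged 30 days or more to a nontoxic dilution of every fraction for 24 hours without serum. Identically processed unconditioned medium will be my blank. Alongside endothelin-1 I want 10 nM bryostatin-1, to show that a moderate stimulus registers.

Then I'll run qPCR for NPPA and NPPB, subtract the mean Cq of ACTB and 18S to get ΔCq, and calculate 2^−(ΔCq fraction − ΔCq blank). Four or five independent differentiations will supply the confidence intervals. I can dismiss a fraction only if both controls work and both genes' upper limits sit under a cutoff based on scatter among blanks. Borderline fractions get another run.

How much imaging misses in our line is unknown, so I'll stain some bryostatin-1 wells to check. A positive fraction would establish signaling, with actual growth still to be tested.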